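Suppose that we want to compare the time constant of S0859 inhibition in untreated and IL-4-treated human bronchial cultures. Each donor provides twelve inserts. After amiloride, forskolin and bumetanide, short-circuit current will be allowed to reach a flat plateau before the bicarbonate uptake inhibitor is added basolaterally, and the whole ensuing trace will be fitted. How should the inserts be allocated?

Most people would worry about a lingering decline from bumetanide, but waiting for a flat plateau deals with that.

The weaker assumption is that everything following a drug's addition reflects one action. A reagent that touches a second contributor to the signal has both effects booked to its known target. In honey research, catalase is added to destroy peroxide, but it also weakens another antibacterial component, methylglyoxal, and so can inflate peroxide's share.

Here the second contributor happens to work against the first. S0859 causes a small, passing rise in current that persists under CFTR block. Its sensitivity to CaCCinh-A01 suggests calcium-activated chloride channels. IL-4 increases such currents about tenfold, so a larger rise could be mistaken for slower inhibition in treated cultures.

The allocation therefore needs four groups. For each condition, a reasonable start is four test inserts and two given CFTRinh-172 before forskolin. Time the rise in the blocked inserts, begin the fits after it, and confirm that a still later start gives the same time constant. Suppressing it with CaCCinh-A01 would take extra inserts, to show that the rise disappears and CFTR current is spared. You may instead subtract each condition's blocked response, but only if it returns to baseline, because one that settles lower contains real inhibition.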